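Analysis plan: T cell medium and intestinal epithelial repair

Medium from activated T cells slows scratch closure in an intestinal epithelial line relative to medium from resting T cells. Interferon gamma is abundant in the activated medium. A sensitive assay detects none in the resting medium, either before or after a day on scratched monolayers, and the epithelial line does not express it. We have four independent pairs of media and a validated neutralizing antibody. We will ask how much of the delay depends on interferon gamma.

We will use a single saturating antibody dose. That design can mislead when normal levels of a factor support migration and raised levels impair it, since full blockade then removes useful signal along with the excess. In this system, control cells close their scratches with no detectable interferon gamma from either the medium or themselves. Removing all of it simply returns treated cells to the control level, so a search for a partially blocking dose is unnecessary.

1. We will choose a dose sufficient to neutralize the highest measured concentration, using the antibody's validated potency, and apply it to all batches.
2. Activated and resting medium will each receive antibody, the same amount of isotype IgG, or no addition. Serum wells will confirm that the monolayers can close.
3. We will image marked fields immediately after scratching and at a fixed time before the controls close. An analyst unaware of the conditions will calculate percentage closure as 100 × (initial area − final area)/initial area.
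4. After averaging replicate wells, we will calculate rescue for each batch as (activated with antibody − activated with isotype)/(resting with isotype − activated with isotype).
5. We will report raw closure, each batch's rescue, and the mean with its confidence interval. The independent pair of media will be the unit of replication.
6. We will check viability and cell number at the endpoint, because cell loss or reduced proliferation can also leave a scratch open.

A value near 1 will indicate that the delay depends largely on interferon gamma. An intermediate value will indicate a partial contribution. A value near zero, if estimated precisely, will mean that removing this cytokine alone does not restore closure, and we will move on to other products of the activated cells.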